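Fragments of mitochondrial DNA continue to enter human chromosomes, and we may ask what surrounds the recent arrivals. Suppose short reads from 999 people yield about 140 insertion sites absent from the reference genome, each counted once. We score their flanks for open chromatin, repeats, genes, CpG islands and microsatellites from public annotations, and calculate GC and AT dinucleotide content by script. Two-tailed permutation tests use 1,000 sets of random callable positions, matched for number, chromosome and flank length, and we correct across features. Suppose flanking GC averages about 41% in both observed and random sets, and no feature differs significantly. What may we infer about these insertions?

My first question is whether the observed and random sites differ in anything besides having received an insertion. The observed ones had to be found with short reads, which favours mappable sequence and disfavours extreme GC. Against the whole genome, that could create an apparent avoidance of repeats or conceal a preference for them. Here the random positions are also callable, so most of that bias should cancel. It may not cancel perfectly, since detecting a junction is harder than covering a base. But to explain this result, the remainder would have to offset a real preference closely, leaving GC at the ordinary genomic value of 41%. I find that unlikely for a large effect, though subtle repeat preferences could be hidden.

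Next I wonder whether the annotations describe both sets equally well. These insertions are absent from the reference, so their own sequence cannot contaminate the flanks, and both sets are scored on the same uninterrupted DNA. Open chromatin is less secure, because heritable insertions arise in the germline or early embryo, while public maps mostly describe other cells. That limits what this particular comparison means without disturbing the sequence results.

How much could 140 sites miss? If flank GC varies between sites by roughly seven percentage points, the standard error is about 0.6 points, so a shift of two or three should show. A feature covering a third of the genome would be hit about 47 times, making a doubling obvious. One covering 1% would be hit only once or twice, so even a severalfold enrichment could escape.

I would infer that these recent insertions lie in broadly ordinary surroundings, with no strong preference for GC content or the common features tested, within the callable genome and at the chosen flank length. That is compatible with roughly random integration among insertions that survived to be sampled. Weak preferences, rare features, short junction motifs and germline chromatin effects remain open.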